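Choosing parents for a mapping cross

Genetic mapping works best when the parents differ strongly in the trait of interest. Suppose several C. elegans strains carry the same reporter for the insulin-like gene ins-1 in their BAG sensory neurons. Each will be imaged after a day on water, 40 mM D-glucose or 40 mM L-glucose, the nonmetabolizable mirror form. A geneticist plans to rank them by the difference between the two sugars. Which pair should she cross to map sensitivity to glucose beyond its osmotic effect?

The choice of parents is only as good as the ranking, and this ranking treats L-glucose as osmotic background. In C. elegans, however, a day at 40 mM of either glucose depresses the BAG reporter, while equimolar sorbitol does not. A strain responding strongly to both sugars would score near zero, just like a strain responding to neither. Months of mapping could then follow the wrong trait.

Test every strain on water, D-glucose, L-glucose and 40 mM sorbitol together. Compare each glucose with water and with sorbitol, using confidence intervals. If L-glucose departs from both, score the whole panel as D-glucose minus sorbitol.

A student asks, "Can we be sure sorbitol will do the job in every one of these strains?"

No. It exposes the problem for this reporter, but that does not guarantee the same behavior in every genetic background, which is why each strain gets all four conditions. Where sorbitol is hard to interpret, first try an unrelated solute. Then cross the two strains whose scores are most clearly separated.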